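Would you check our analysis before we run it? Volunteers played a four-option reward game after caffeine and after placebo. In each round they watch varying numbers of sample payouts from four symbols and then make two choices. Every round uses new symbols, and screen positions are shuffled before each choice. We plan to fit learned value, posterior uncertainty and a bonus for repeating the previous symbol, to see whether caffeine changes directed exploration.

Your model suits this design. A previous-choice bonus falls short when people keep returning to options chosen several trials earlier. That repetition mimics uncertainty avoidance, can obscure a drug effect, and calls for a decaying choice trace.

Your symbols, however, are replaced after two choices, so no decision has more than one relevant predecessor. A trace would merely rescale your existing bonus.

Go ahead with P ∝ exp[β(μ + φσ + ρL)], where μ and σ are the posterior mean and standard deviation, and L marks the symbol just chosen within that round. Estimate hierarchical caffeine shifts on β, φ and ρ, and report φ's shift with its interval.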